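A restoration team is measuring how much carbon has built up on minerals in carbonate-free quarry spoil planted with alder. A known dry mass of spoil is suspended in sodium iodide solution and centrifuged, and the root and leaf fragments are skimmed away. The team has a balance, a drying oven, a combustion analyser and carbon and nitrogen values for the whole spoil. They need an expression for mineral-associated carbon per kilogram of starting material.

Let M be the starting mass and H the heavy solids, both in kilograms, and let those solids hold Q grams of carbon. The target is Q/M.

Dried straight after aspiration, the pellet also retains a salt mass S, with carbon concentration b. It weighs W = H + S and, once thoroughly ground, reads c = (Q + bS)/W. Hence:

cW/M = Q/M + bS/M.

If analysis of the reagent shows that b is negligible, cW/M is the answer, whatever S may be.

Washing drives S towards zero, but it also frees organic matter from the sodium-saturated solids. If L grams of carbon are poured away, the result becomes (Q − L)/M. Washing thus removes a term that already cancelled and introduces an unknown one. For topsoils, three washes make L roughly a tenth of total carbon. For spoil its size is unestablished, but washed and unwashed duplicates would reveal it.

So dry the unwashed pellet at about 50 °C to constant mass, keep it desiccated and use cW/M. The algebra also holds for nitrogen, although its recovery from iodide is often poor.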